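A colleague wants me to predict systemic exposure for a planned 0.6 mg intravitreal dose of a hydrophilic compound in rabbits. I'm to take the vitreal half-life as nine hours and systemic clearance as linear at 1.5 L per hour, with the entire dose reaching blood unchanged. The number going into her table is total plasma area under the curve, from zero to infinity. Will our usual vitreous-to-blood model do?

The requested number is total area, which doesn't depend on when the drug arrives. With linear clearance and the whole dose reaching blood, the amount eventually eliminated equals both the dose and clearance multiplied by that area.

The direct model can cause trouble when the question concerns timing. THR-687 peaks in rabbit and minipig plasma after something like half a day to a day, against a predicted two hours. That picture varies between labs and drugs, so for a sampling schedule I'd check our compound by simulating direct and slow entry and sampling closely from the first hour across several vitreal half-lives. A late peak would call for a transit compartment.

Here, such a compartment would only spread the same area over different hours. Whatever might hold the drug up along the way, all of it still arrives and meets the same clearance. I don't even need the vitreal half-life.

The calculation is AUC = dose/clearance = 0.6 mg ÷ 1.5 L/h = 0.4 mg·h/L. I'll keep the usual model and send her 400 ng·h/mL.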